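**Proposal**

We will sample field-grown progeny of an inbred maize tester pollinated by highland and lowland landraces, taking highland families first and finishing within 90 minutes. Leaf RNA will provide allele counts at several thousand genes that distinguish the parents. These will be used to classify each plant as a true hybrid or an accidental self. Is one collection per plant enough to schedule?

**Review**

Groups taken in succession and scored against an internal reference gave me pause, since a reference that responds differently to passing time distorts the comparison. In maize hybrids, allelic ratios can drift with collection order at hundreds of genes, probably through unequal environmental responses, and imitate population divergence.

That may well happen here, but it matters only if the conclusion rests on the sizes of those ratios. This one rests on whether paternal alleles are present. A selfed plant has no landrace alleles to express at any hour, while a hybrid will show them at thousands of genes. Drift cannot turn either into the other. Schedule one collection, in the order proposed.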